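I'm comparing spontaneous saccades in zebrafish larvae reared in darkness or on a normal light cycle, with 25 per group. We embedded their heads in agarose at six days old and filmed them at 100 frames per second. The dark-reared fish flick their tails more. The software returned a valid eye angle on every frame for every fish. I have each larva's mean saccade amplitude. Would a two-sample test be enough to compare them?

Yes. Extra movement would be a concern if it made the tracker drop more frames in one group, since gaps can cut saccades short. You would then add each animal's percentage of invalid frames as a continuous covariate. Your fish have valid angles throughout, so there is no loss to adjust for.

Plot the per-larva means, run Welch's t-test, and give the amplitude difference with its confidence interval. Keep the larva as the unit of analysis, and mention that tracking was complete in both groups.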